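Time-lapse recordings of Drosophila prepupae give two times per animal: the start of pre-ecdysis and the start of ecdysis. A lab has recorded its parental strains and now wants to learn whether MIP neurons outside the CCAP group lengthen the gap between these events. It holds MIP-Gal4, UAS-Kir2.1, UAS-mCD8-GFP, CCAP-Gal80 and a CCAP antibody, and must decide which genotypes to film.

Begin with one cell. Gal80 binds Gal4 and blocks transcriptional activation, so as a rough sketch:

Active Gal4 ≈ max(0, G − R)

Here G is the amount of Gal4, and R is the amount that the cell's Gal80 can block. Separate transgenes set these quantities. Making CCAP therefore does not ensure that CCAP-Gal80 raises R above G, and any shortfall produces Kir2.1.

Now consider the animal. The gap normally lasts roughly ten minutes, but silencing the CCAP neurons in abdominal neuromeres 1–4 stretches it beyond an hour or prevents ecdysis. A shortfall there should add delay and could conceal an acceleration caused by the target neurons, although that bias is unmeasured. Since any promoter active in these cells can supply R, the procedure follows.

1. List their markers by segment. The critical cells in neuromeres 1–4 express CCAP, MIP, allatostatin CC and both bursicon subunits.
2. Choose among those promoters by suppression of the actual driver. This matters most. CCAP-Gal80 leaves residual MIP-Gal4 activity in these cells, whereas Burs-Gal80 and Pburs-Gal80 suppress it. Obtain one of those two, with Pburs giving the narrower pattern.
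3. Find where the substitute supplies no R. The CCAP/MIP cells in neuromeres 8–9 are mapped as lacking bursicon and should remain silenced. If they need sparing, add CCAP-Gal80 as well and validate this untested pairing.
4. Combine each candidate with MIP-Gal4 and UAS-mCD8-GFP, and stain every relevant segment at pupal ecdysis. Require CCAP without GFP in spared cells, and GFP in targets. The ranking comes from qualitative larval staining and may change with the driver or insertion.
5. Calculate ecdysis onset minus pre-ecdysis onset for Kir2.1 animals with each Gal80 and with none, and for parental controls. Use the staining to judge whether differences reflect leakage or coverage.

Partly inhibited cells can still trigger ecdysis, so completing it does not prove full protection. CCAP-Gal80 may suffice if the cells need only remain functional.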